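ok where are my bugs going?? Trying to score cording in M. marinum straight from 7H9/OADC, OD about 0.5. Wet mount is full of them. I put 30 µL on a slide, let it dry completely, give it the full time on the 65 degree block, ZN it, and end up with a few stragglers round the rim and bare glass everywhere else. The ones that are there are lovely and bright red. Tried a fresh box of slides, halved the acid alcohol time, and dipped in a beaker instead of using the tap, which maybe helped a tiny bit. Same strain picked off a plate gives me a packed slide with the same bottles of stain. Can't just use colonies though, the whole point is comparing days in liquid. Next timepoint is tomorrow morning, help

Almost certainly into your rinse. With heat alone, dried 7H9/OADC floats off with the cells. UV-C makes its albumin stick, probably by cross-linking it. Your stain is fine, so restore the normal acid alcohol time.

Tomorrow, spread your 30 µL over a 1 cm circle with a cut tip. Don't vortex, or you'll break the cords. Dry and heat fix as usual, then give it UV-C, uncovered and smear up: 10 minutes in a crosslinker at about 3.5 mW/cm² (2.1 J/cm²), or at least four hours under the closed cabinet's germicidal lamp. Keep dipping to rinse, and don't blot. Expect a redder background.

Lamps vary and UV can weaken staining, so try it on spare culture today alongside your current method, confirming the cells stay put and bright red.

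If you have no UV, let 1 mL settle or spin it gently, and ease the cells into about 100 µL of water. Spread 10 µL on a charged or poly-L-lysine slide, dry, heat fix, then give it a minute or two in methanol.

Whatever happens, photograph tomorrow's wet mount, ideally under phase contrast. You can score cords from that directly, so the timepoint is safe. Keep the preparation identical across days, since pelleting can add clumps, and treat your earlier ZN scores as unreliable. If your broth contains Tween, leave it out of the next experiment, as it suppresses both cording and adhesion.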